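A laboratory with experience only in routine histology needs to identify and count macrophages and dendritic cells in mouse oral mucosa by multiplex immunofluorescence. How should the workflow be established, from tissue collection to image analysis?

Start with a four-color stain on fixed frozen sections and analyze it in QuPath, validating each antibody alone before combining them. Allow about two months, and arrange access to a confocal microscope or fluorescence scanner first, since its channels determine your fluorophores.

Perfuse with PBS, collect a consistent anatomical site and fix in 4% paraformaldehyde for two to four hours at 4°C. Transfer to 30% sucrose overnight, embed in OCT with the epithelium perpendicular to the cutting plane, and cut 8 to 10 µm sections onto charged slides. Peel gingiva off the bone to avoid decalcification, and include spleen as a positive control.

A practical panel is DAPI, rabbit anti-Iba1, rat anti-MHCII and Armenian hamster anti-CD11c, which avoids mouse-on-mouse background. Block with 5% serum from the secondary host and 0.1% Triton, incubate primaries overnight at 4°C, and apply highly cross-adsorbed secondaries at about 1:500 for an hour. Titrate each primary and put CD11c in the far-red channel, because keratin and muscle fluoresce most in green. Include unstained, secondary-only and single-stain controls. If CD11c stays weak, try acetone-fixed fresh frozen sections for that marker. If only paraffin blocks are available, use paraffin-validated antibodies with sequential tyramide amplification.

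Provisionally call Iba1+ CD11c-negative cells macrophages and CD11c+ MHCII+ Iba1-low cells dendritic cells, reporting double positives separately because these markers overlap. Check the assignments on adjacent sections with F4/80 and langerin, particularly since epithelial Langerhans cells can express Iba1. In the tongue, rely on langerin to confirm dendritic cells, because CD11c+ MHCII+ cells lacking it are mostly macrophage-like. The usual macrophage marker CD64 won't separate them, since the langerin+ cells there are CD64-high.

Image at 20x with fixed, unsaturated settings, sampling three well-spaced sections per mouse either whole or in systematically chosen fields. In QuPath, outline epithelium and lamina propria separately, detect nuclei, expand by 2 to 3 µm and apply one classifier to blinded images. Count only nucleated profiles, since branching processes inflate counts, and check against manual counts in about ten fields. If segmentation remains unreliable, count manually. Report cells per square millimeter for each compartment, with the mouse as the replicate.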